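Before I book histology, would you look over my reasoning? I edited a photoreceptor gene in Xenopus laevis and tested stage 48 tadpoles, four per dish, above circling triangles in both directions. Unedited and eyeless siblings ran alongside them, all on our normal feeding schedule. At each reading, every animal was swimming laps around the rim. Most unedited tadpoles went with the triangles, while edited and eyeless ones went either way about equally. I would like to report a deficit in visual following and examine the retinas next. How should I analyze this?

Low following can mislead when tadpoles are too full to swim. Motionless animals get counted as failures, and a sighted group can then look blind. That is the reason for withholding food for about a day before this assay. Your animals, however, were all swimming laps at every reading. The fraction following equals the fraction scorable multiplied by the fraction of scorable animals that follow, and your first term is one. Inactivity cannot explain the difference, so analyze the data you have.

1. For each dish, divide the number swimming with the triangles by four. Do this separately for the clockwise and counterclockwise presentations.
2. Average those two fractions to get one value per dish. This keeps a habit of circling one way from passing as a response to the pattern.
3. Plot the dish values for all three groups. Following by the unedited siblings shows that the stimulus worked, while the eyeless siblings show how much agreement arises without sight. Animals circling at random will match the pattern about half the time.
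4. Estimate the difference between edited and unedited groups, with a confidence interval. Treat the dish as the replicate, because animals sharing one can influence each other, and account for clutch if you used several.
5. Show where the edited group lies relative to the eyeless group. Similar scores mean that you detected no following of this stimulus, although some light sensitivity could remain.
6. Report the stage, rearing temperature, feeding schedule and rotation speed, and state that every animal could be scored.
7. Book the histology, and section unedited siblings alongside the edited animals.

Provided the interval supports the difference you describe, your reading stands. The edited tadpoles swim but fail to steer with the pattern, and the retina is a sensible place to look for the reason.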